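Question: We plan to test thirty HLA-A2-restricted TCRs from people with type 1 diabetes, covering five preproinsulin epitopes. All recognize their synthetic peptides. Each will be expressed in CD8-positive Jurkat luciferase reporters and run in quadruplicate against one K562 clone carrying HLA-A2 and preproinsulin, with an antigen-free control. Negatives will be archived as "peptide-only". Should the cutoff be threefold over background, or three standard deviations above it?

Best answer: Either cutoff treats one clone as an equally fair test of five different fragments. But pieces of the same protein aren't displayed equally, and a cell can supply plenty of one while leaving another below detection. Such misses repeat faithfully across wells, so they look statistically convincing.

If your K562 clone underpresents an epitope, every TCR in that group could be labelled "peptide-only", including some that recognize beta cells. I can't say that it does. My reason for checking is a limited example from hepatitis B, where HepG2.2.15 cells activate TCRs against one envelope epitope, S20, yet can leave S172 TCRs silent. Those TCRs can still recognize transfected HeLa carrying HLA-A2. Antigen level, avidity and cell background may all be involved.

No threshold justifies rejection on an unvalidated line. Add a high-expressing K562 population and an unrelated HLA-A2-positive line expressing full-length preproinsulin, each with its own antigen-free control. Fix your cutoff in advance, then analyse each combination of epitope and target separately. Where at least one TCR responds specifically, score the nonresponders as negative on that target. Where none does, enter "undetermined". For epitopes undetermined throughout, increase expression and change background before archiving any receptor.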